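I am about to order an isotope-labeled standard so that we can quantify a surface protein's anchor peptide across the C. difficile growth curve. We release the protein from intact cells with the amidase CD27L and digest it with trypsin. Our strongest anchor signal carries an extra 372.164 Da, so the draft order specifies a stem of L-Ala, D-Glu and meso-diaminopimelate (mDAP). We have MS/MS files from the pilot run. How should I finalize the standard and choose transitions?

These peptides arise from whatever CD27L and the cells' own hydrolases actually cut, which can remove L-Ala despite the amidase label. Your stem more likely has D-Glu first, mDAP second and D-Ala last. The drafted standard would have identical mass but could elute and fragment differently.

Evidence for this is limited, so check your pilot spectra before ordering. Seek losses of 129.043 and 89.048 Da and y ions shifted by 243.122 Da. Your drafted isomer should lose 71.037 and 200.080 Da. Order whichever isomer several stem-specific ions support, and base transitions on its distinguishing fragments.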